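Put about 28 nanolitres of tracer into a descending nerve tract of a mouse pup, and cortical neurons that project there light up. But almost none of the earliest-born neurons do. If you assign everything dark to the other projection class, you misfile nearly an entire generation.

Now think of a dish of cells given three plasmids in one mixture. You'd expect a cell expressing one to express them all. Many don't, and nobody knows why, so a single marker overcounts the complete cells. The mechanisms needn't be related. Both experiments take coverage on trust when it actually differs between cells.

Try this one.

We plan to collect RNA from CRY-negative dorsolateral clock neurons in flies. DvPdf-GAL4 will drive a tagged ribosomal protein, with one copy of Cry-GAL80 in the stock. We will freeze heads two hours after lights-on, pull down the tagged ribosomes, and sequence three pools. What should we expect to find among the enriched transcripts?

What are we taking on trust? That a repressor works in every cell of a named class. Whenever such a step skips a subtype, that subtype ends up in the wrong pile. GAL80 is our tracer, and its presence in the stock, like that single plasmid marker, is being asked to vouch for too much. Any skipped neuron contributes RNA that we'd attribute to CRY-negative cells.

Now for the part you couldn't deduce. With this driver, one Cry-GAL80 copy shuts off the fifth small ventrolateral neuron and the CRY-positive dorsolateral neuron, but leaves the four PDF-positive small ventrolateral neurons expressing. They contain CRY, yet probably make too little GAL80 to cover their GAL4. So expect a mixed sample, with Pdf RNA in it. Before freezing anything, add Pdf-GAL80, stain for the tag together with PDF and CRY, and compare with siblings lacking GAL80. You should see the tag confined to the cells you want.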